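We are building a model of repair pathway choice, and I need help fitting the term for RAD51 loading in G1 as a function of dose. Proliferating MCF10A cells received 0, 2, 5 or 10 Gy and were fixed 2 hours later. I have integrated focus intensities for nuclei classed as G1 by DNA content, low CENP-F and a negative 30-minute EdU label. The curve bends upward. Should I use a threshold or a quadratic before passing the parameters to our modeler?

Neither fit would yet measure loading in G1. Your gate also admits daughters of cells that were in G2 or mitosis during exposure and then divided with their damage. They had finished replication, so EdU misses them, and checkpoint arrest can be incomplete even at 10 Gy. Their damage rises with dose, so they could generate the whole curve.

1. Titrate nocodazole, starting around 50 ng/mL, to the lowest level at which unirradiated cultures collect mitoses but show no anaphase or telophase.
2. Repeat the dose series three times with drug or vehicle, maintained from an hour before exposure to fixation.
3. Measure about 200 G1 nuclei per condition each time, omitting early S, mitotic and 4N cells. Make sure S/G2 cells retain RAD51 foci under the drug.
4. Within each arm, calculate R(dose) = signal(dose) − signal(0 Gy).

Fit the G1 term to the nocodazole values. Any excess in vehicle probably reflects passage through mitosis, though only live tracking would show that directly. If the blocked curve is flat, give your modeler a term consistent with zero, with its uncertainty, for this line and time.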